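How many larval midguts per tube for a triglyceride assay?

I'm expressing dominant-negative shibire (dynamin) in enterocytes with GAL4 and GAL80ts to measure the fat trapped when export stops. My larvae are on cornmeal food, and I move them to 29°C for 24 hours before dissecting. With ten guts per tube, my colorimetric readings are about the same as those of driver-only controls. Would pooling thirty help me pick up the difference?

Best answer: Shorten the shift to about 6 hours before you pool more guts. Dynamin inhibition loads enterocytes with droplets in 3 to 6 hours, but much of that load is gone after a day, so your readings could match controls even though the block worked. One untested explanation is that absorption eventually stops as well. The evidence is only qualitative microscopy in second instars, so stain a Nile red series on your food at 0, 3, 6, 9, 12 and 24 hours, and collect at the first strongly loaded point.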